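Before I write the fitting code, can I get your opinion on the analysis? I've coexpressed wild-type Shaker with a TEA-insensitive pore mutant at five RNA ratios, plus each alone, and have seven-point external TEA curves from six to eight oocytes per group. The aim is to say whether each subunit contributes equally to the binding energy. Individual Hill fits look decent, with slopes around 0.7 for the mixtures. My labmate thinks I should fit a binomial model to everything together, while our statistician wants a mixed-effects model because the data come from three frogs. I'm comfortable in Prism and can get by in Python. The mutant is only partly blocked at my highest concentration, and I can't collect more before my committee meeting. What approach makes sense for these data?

I would use the global binomial fit, because it tests your hypothesis directly, and handle frog variation as a check on it. Hill slopes near 0.7 are expected from mixed channel populations, but don't establish additivity.

1. Fit each oocyte's fractional remaining current, without averaging first. Model it as the sum of five single-site inhibition curves, for zero to four mutant subunits, weighted by binomial probabilities. SciPy's least_squares or lmfit will do.

2. Impose equal energy contributions by making log Kd linear in the number of mutant subunits. This leaves only the two endpoint affinities to fit.

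3. Add one shared relative expression factor, since RNA ratios needn't equal subunit ratios. For mutant RNA fraction f, use p = af/(af + 1 − f).

4. Fix maximal block for the mutant at the wild-type value and profile the likelihood of its Kd. If you only get a lower bound, report that and check whether your conclusion holds across the allowed range.

5. Compare this with a model adding one quadratic term to log Kd. That curvature measures departure from additivity, whereas five free affinities would probably be unidentifiable.

6. Bootstrap whole oocytes within frog and group for intervals, then refit leaving out each frog. Three frogs estimate a random-effect variance poorly, so say that the intervals apply to these batches. A nonlinear mixed model using the same binomial equation is worthwhile if residuals show strong oocyte-level shifts.

Before interpreting the result, simulate nonadditive data at your concentrations and noise level to see what you could detect, since curvature can trade off against expression and mutant affinity. If the simple model holds, tell your committee that the data are consistent with equal contributions, assuming random assembly, and show the curvature interval.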